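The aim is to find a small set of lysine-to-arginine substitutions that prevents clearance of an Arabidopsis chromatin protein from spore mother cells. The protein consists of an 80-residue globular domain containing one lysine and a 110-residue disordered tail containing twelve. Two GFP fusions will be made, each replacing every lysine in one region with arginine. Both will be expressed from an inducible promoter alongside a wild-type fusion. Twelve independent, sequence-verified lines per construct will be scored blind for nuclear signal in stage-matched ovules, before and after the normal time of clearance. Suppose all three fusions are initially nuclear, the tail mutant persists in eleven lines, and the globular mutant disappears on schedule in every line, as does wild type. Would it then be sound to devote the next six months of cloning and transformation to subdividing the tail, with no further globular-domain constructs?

A nuclear signal that lingers could come from an insertion that expresses unusually strongly, or from an ovule younger than it looks. Neither is a good explanation for eleven independent lines out of twelve, scored blind at matched stages. The wild-type fusion uses the same promoter and tag and still disappears, so induction and GFP do not in themselves overwhelm clearance. One exceptional line is unsurprising among independent transformants. All three fusions also begin in the nucleus, so the globular mutant's later absence reflects a real loss of signal.

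The tail construct carries twelve substitutions and the globular construct only one, which limits what I can say about mechanism. Arginine preserves positive charge, but twelve replacements might alter chromatin binding or remove acetylation sites as well as ubiquitin acceptors. That would matter if I were claiming to have mapped ubiquitination. My aim is to find substitutions that prevent clearance, and a subset that worked by any of those routes would meet it.

Could the globular lysine still be needed? Its mutant is cleared on schedule, which alone would leave room for it to act redundantly with the tail. But that lysine is intact in the tail mutant, and the protein persists anyway. It therefore cannot sustain normal clearance by itself, and a sufficient set of substitutions already lies wholly within the tail. It might make some minor contribution, but the only possible lysine-to-arginine change in that domain has been tested, and adding it to each tail construct would multiply the work for little expected gain.

The remaining uncertainty is how small the set can become. Lysines in a disordered region often substitute for one another, so I may need to replace many of them. Subdividing is how I would find that out, and the present results give no reason to look elsewhere first. I would commit the six months to the tail, starting with overlapping blocks of substitutions, and make no further globular-domain constructs. I am confident of the region, though much less sure that two or three changes will suffice.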